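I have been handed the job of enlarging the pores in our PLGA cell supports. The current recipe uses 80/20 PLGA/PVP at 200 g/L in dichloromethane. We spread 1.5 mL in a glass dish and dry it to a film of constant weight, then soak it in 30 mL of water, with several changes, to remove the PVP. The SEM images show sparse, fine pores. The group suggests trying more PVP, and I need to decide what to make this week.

These ingredients make me think of the oil-to-water ratio. When this blend is emulsified into particles, pores reach micron scale only around 2–2.5% oil, a little above the bath's dichloromethane saturation. If I were dispersing 1.5 mL into 30 mL, I would be at 5% and would correct that first.

But that problem concerns liquid droplets hardening in water. Our film is dried to constant weight before it gets wet. The 30 mL is only a wash, so its volume cannot affect how quickly the polymer solidified. I have no emulsion ratio to tune.

The group's suggestion is therefore the sensible first move. I will cast 80/20, 70/30 and 60/40 films with the same total solids, dish size and drying conditions, and leach them in plenty of water as usual. I will check PVP removal by FTIR, then image surfaces and cross sections in several places. I will choose whichever blend gives suitably large pores while remaining strong enough to handle.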